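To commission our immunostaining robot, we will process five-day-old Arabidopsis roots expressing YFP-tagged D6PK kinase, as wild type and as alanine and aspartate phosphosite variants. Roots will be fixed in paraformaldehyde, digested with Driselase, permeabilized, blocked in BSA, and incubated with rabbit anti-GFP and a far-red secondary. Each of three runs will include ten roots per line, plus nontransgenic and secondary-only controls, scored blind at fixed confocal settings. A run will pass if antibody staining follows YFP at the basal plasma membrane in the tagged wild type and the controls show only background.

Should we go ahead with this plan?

The strength of this test is that each root carries its own reference. YFP and antibody report the same protein in the same cells, so variation in expression, age or orientation affects both. What separates the two signals is that the antibody has to get into the tissue, bind and be washed clean, and those are the steps the robot is being asked to perform. Poor digestion or reagent delivery should show up as YFP without matching far-red staining.

D6PK is a peripheral membrane protein that cycles quickly, so there is some risk that slow fixation or permeabilization will weaken its basal localization. I would expect ordinary paraformaldehyde fixation to retain enough of it, along with usable YFP fluorescence. If it did not, both channels would lose the basal pattern, so you would not get a false pass, and the YFP would point you toward sample preparation. The phosphosite variants may well localize differently, but acceptance rests on the tagged wild type, so their biology cannot fail a working machine.

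Spurious agreement between channels also looks unlikely. Anti-GFP antibodies generally recognize YFP, and YFP emission is well separated from far-red. The nontransgenic roots lack the antigen but receive both antibodies, so they would reveal primary antibody sticking to cross walls, the artifact most likely to mimic basal staining. The secondary-only roots cover nonspecific binding by the detection reagent. A parallel manual stain could help diagnose a failure, but it is not needed to interpret a pass, and three blind-scored runs at fixed settings are a reasonable test of repeatability.

Yes, go ahead as written. I see no gap that would justify extra roots or controls for commissioning.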